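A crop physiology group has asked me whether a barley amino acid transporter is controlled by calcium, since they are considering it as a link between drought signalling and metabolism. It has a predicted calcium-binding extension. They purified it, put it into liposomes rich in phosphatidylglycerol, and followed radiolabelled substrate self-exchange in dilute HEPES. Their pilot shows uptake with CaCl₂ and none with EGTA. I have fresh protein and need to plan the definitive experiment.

The pilot altered the bilayer's surroundings along with the protein's. With little salt and no divalent ions, anionic vesicles can stop accumulating substrate, and calcium can restore uptake without any sensor. Above all, then, I must supply magnesium on both sides of the comparison. It is not part of this substrate, so it is a reasonable replacement.

1. I will treat buffers with Chelex at 3 g/L before adding magnesium, and measure residual calcium by ICP-MS if I can.
2. I will strip the protein for 30 minutes in 50 mM EGTA plus 50 mM EDTA. Then I will desalt into 5 mM EGTA, omitting EDTA because it would capture magnesium.
3. I will reconstitute in 5 mM EGTA and about 3 mM ultrapure MgCl₂, keeping magnesium in all gel-filtration and wash buffers.
4. My calcium-free assay will contain 20 mM HEPES at pH 7.4, 5 mM EGTA and about 1.5 mM free Mg²⁺. The total required is free + total EGTA × free/(Kd + free), using the apparent Kd for my pH, temperature and ionic strength.
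5. My calcium assay will also contain about 6 mM CaCl₂, leaving 1 mM free. Nearly all magnesium is then unbound, so about 1.5 mM total will match. I will readjust the pH.
6. I will assay a construct lacking the extension in both buffers. Similar stimulation would mean that the extension is not the cause. If it is inactive without calcium, I will titrate magnesium to a plateau.
7. I will test a folded mutant with alanines at the calcium-coordinating positions. Full activity would argue against magnesium or trace calcium activating that site.
8. I will normalise initial rates to moles of incorporated protein, and call the transporter regulated only if the wild type alone responds.

The evidence for this approach comes from one mitochondrial carrier, and destabilisation was inferred. I will therefore rely on my own controls and add a dye-leakage test if the mechanism matters.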